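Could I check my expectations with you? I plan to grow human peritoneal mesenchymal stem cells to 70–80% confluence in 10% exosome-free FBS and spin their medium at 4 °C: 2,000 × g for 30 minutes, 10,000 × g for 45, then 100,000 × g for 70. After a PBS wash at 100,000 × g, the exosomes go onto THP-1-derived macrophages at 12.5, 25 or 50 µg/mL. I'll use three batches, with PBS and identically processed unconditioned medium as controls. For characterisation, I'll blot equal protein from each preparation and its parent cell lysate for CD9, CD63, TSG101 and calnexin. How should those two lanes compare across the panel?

With equal protein loaded, each band reflects that marker's share of total protein, so the main risk is serum carry-over diluting the vesicle lane. Exosome-free FBS still contains plenty of albumin and lipoprotein. However, a marker enriched roughly tenfold would only fall to lysate level if about 90% of the pellet were contaminant. Some dilution is likely, but that much is less likely after your PBS wash, and the processed unconditioned medium will show how much protein the serum contributes.

Endoplasmic reticulum fragments from dying cells could also bring calnexin into the pellet. Healthy, subconfluent cultures release little of this material, and your two clearing spins remove most of it, so I would expect a trace at worst.

You should therefore see CD9 and CD63 clearly in the preparation, usually stronger than in the lysate, with CD9 near 24 kDa and CD63 as a smear at roughly 30–60 kDa. Many antibodies to these two need non-reducing conditions. TSG101, near 45 kDa, should appear in both lanes, with comparable or greater intensity in the preparation. Calnexin, near 90 kDa, should be strong in the lysate and absent or very faint in the preparation. That pattern supports enrichment of small extracellular vesicles with little cell debris.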